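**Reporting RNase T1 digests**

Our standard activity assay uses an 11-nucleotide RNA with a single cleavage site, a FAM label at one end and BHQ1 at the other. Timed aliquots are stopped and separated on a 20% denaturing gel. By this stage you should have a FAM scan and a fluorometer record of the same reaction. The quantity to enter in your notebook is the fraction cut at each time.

Most people first reach for the fluorometer's fold increase, or a FRET estimate, to correct the uncut band. Either can put cleavage far too low. Much of BHQ1's quenching can be lost on the gel, probably through chemical alteration, and uncut RNA may reach over half the product's molar brightness.

1. Include enzyme-free and inactive-enzyme lanes, because uncut RNA must be recognized by its migration. Brightness alone does not show that a stock is bad.
2. Load equimolar uncut and fully cut standards. This step matters most, because too little is known to predict the ratio for a given probe.
3. Scan before staining and subtract background, so that only the probe's own fluorescence counts.
4. Set f to the cut standard's intensity divided by the uncut standard's. This captures whatever quenching survives the run.
5. Record P/(P + f × S), with P for product and S for uncut intensity, because raw band fractions somewhat overstate cleavage.
6. Verify that P + f × S stays level at equal loading, since a trend reveals a wrong f or lost material.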